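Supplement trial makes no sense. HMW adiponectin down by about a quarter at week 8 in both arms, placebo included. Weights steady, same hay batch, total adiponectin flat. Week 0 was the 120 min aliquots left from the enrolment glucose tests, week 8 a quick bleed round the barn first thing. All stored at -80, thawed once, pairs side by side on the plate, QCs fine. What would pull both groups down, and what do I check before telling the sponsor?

Most likely week 0 was raised by the glucose test. In-feed glucose raises HMW adiponectin by 120 minutes with little change in total, so resting plasma at week 8 would read lower in both arms.

1. Assay any pre-glucose enrolment plasma beside week 8. If the placebo fall disappears, use those samples as your baseline.

2. Otherwise, repeat the enrolment test in six to eight placebo animals, sampling at 0 and 120 minutes. An average rise of about a third would account for your drop.

3. If there is no rise, check tube types and time to spinning, then consider season.

If dosing continues, collecting 120 minute samples from everyone would give you a matched endpoint, though only for post-glucose HMW.

Tell the sponsor now that sampling conditions differed. The randomised comparison at week 8 remains valid, but change from baseline is confounded and shouldn't be rescued with a correction factor, because some animals rise a lot and others not at all.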